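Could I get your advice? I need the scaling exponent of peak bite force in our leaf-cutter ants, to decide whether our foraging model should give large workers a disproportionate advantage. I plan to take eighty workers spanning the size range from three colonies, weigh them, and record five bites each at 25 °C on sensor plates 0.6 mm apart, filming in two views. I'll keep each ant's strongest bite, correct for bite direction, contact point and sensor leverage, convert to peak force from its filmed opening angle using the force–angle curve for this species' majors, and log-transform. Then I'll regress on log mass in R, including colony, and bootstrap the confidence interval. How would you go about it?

Much of your measurement is already well protected. Two camera views and the leverage corrections handle differences in how ants meet the sensor, and constant temperature removes one influence on muscle performance. Some ants will bite reluctantly, but taking the best of five for everyone is a reasonable response. Weighing error should barely flatten the slope across such a wide mass range, given a suitable balance.

The conversion to peak force worries me more. A fixed 0.6 mm gap is a modest opening for a major but a very wide one for a small worker, so opening angle will vary systematically with mass. The smallest ants will probably receive the largest corrections, taken from a curve describing the animals least like them. That curve depends on mandible leverage, fibre arrangement and the angle at which the muscle reaches its best length. Borrowing it assumes these are alike across sizes, yet leaf-cutter workers change head proportions as they get larger, and departure from similarity is what you are testing.

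Any mismatch would therefore tilt the regression. As a rough illustration, underestimating the smallest workers' peak force by 30% across a hundredfold mass range would add about 0.08 to the exponent. That could turn the geometric expectation of two thirds into an apparent advantage for large workers, and the opposite error could hide a real one. Neither the colony term nor the bootstrap would expose this bias.

I would keep the plan with one addition: first measure small, medium and large workers at several plate spacings, covering overlapping opening angles, and compare the shapes and peak positions of their curves. Use the majors' curve if they agree, and size-specific curves otherwise, limiting the fit to sizes you can validate. I am confident this risk deserves checking, though unsure of its size or direction.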